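A fixed admission rule loses the real cases that lack the property it demands.

Counting visible organoids misses mammary progenitors that make tiny clones. Replating apparently empty wells reveals productive cells, so a population that seemed short of progenitors may simply grow smaller colonies.

Antibodies against a kinase's target motif also bind partial matches. Listing only perfect matches overlooks detected sites, and a band can survive mutation of the sole listed candidate.

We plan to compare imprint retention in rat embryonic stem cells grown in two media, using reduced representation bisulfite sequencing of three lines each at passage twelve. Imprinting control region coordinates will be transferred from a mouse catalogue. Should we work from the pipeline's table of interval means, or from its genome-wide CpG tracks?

The table also decides what counts before anyone looks.

| Rule | Real cases at risk |
|---|---|
| Visible growth | Small clones |
| Perfect motif | Partial matches |
| Inside an interval | Imprinted CpGs nearby |

A damaging medium could therefore look harmless. In mouse, catalogue boundaries can split or truncate an imprinted region, hiding nearly all its signal despite good coverage. In rat, this is a suspicion to check.

Choose the tracks. Plot every covered CpG in the intervals, their gaps and 1–2 kb flanks. Add reference samples of known imprint status, and merge or extend wherever adjoining sites are consistently near 50% methylation in intact cells and severely depleted in cells lacking the imprint. Then score both media with identical boundaries, reporting original and revised values.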